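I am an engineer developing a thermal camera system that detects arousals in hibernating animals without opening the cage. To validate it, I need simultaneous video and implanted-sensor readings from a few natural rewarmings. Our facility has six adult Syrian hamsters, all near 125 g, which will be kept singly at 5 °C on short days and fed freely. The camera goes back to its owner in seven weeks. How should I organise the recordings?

Change the feeding first, because freely fed hamsters typically stay active for about three months. Obtain approval for cold-room food restriction, with rescue criteria and daily breathing checks. Allow three full weeks of cold, which seems necessary for repeated rewarming, and maintain 115–135 g. Next, remove cached food and provide 10 g for one day, 5 g the next and 3 g daily from then on, with unlimited water. Shortage should prompt torpor around day 31, so film through weeks five to seven. The best food type is uncertain, so trial one while watching weights and arousals.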